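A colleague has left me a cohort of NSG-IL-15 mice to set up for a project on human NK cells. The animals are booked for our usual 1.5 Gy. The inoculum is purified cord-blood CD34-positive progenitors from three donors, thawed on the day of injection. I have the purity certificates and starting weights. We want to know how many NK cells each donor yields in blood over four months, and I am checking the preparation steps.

NK cells, irradiation and an IL-15 transgenic host remind me of the weight loss that can follow within two days of a transfer. That problem arises when mature NK cells come straight from feeder and cytokine expansion, and washing them and withholding cytokines for 2–4 days can prevent it. My inoculum consists of uncultured progenitors. The NK cells will develop inside the animals over weeks, so I have no activated effectors to rest, and starving progenitors could harm the graft.

I will follow our normal procedure. I will weigh and irradiate the mice, then thaw, wash and count the cells and promptly inject the same viable dose into each animal. From about week eight, I will count human CD45-positive, CD56-positive, CD3-negative cells in blood, keeping donors separate.

Daily weights during recovery and a few irradiation-only animals will confirm that the conditioning suits this cohort. Should we ever add expanded NK cells, I would pilot the resting step first, because not every lab finds the same benefit.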